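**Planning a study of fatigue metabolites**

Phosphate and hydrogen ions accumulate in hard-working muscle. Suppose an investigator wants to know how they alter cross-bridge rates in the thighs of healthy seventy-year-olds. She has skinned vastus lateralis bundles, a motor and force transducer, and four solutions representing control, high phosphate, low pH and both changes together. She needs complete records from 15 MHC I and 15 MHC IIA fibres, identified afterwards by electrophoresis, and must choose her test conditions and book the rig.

The usual approach is to test in a cool bath, on the assumption that most fast fibres would fail at 37°C. This can give the wrong answer, because high phosphate with acidosis can slow MHC IIA kinetics at 25°C yet quicken them at body temperature. The fragility itself appears to depend on protocol. When securely attached, first activated cool and barely moved, both types tolerate about three minutes of maximal activation at 37°C, with roughly one in twenty excluded.

Adopt these steps together, since their separate contributions are unknown.

1. Apply dye-marked glutaraldehyde to both ends, 1–2 mm apart, and put fresh T-clips on the fixed tissue.
2. Supplement solutions with 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. At a sarcomere length of 2.65 µm, activate maximally once at 15°C. Relax and restore that length.
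4. Warm the relaxed fibre to 37°C over 1–2 minutes, reset the force baseline and enter low-EGTA pre-activating solution.
5. Measure plateau tension in each solution in random order. Repeat the order without relaxation, applying 0.05% length oscillations at 3–200 Hz for about 40 seconds per solution.
6. Fit the modulus as Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), with angular frequency ω and α = 1/s. The first term is structural. B and C are cross-bridge magnitudes, 2πb is the force-production rate and 2πc is the detachment rate.
7. Discard fibres that fit poorly or lose over 10% tension during a sweep.

Abundance governs the workload. With MHC I near 35%, she needs 15/(0.95 × 0.35), or 46 fibres, and 49 if she allows 12% exclusions.

These allowances rest on limited experience and may omit preparation breakages. She should compare tension loss across types and solutions, and examine fixation and handling if exclusions clearly pass 12%. Slack tests, force–velocity measurements, longer activations, MHC IIX fibres and diseased muscle need their own pilots.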